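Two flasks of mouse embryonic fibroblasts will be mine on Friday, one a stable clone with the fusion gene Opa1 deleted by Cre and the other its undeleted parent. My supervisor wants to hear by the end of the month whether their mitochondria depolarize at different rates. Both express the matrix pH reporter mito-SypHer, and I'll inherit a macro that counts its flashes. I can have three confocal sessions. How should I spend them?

Above all, I must record membrane potential along with pH and find the events in the potential channel. OPA1-null mouse embryonic fibroblasts show almost no detectable flashes even though they depolarize at close to the normal rate. The macro could therefore tell me that events had stopped when they hadn't. Experience with this is mixed across labs, so session one will establish how our pair behaves.

I'll load 20 nM TMRM and image at 37°C, about a frame a second, with 561 nm for the dye and 488 nm for SypHer. An event will be a sharp TMRM fall that recovers, exceeds baseline noise and isn't a focus shift. If few turn up, I'll verify loading and resting polarization.

Once I have a few dozen per line, I'll see which coincide with a SypHer rise in the same mitochondrion, give or take a frame. The other two sessions can cover independent cultures. My supervisor will get depolarizations per cell per minute for each line, with the percentage that flashed beside it.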